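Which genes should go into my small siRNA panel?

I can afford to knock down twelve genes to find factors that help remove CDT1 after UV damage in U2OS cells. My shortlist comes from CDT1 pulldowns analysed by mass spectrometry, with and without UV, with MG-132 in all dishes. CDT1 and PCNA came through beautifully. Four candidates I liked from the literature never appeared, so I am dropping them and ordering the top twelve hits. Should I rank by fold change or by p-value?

Hold the order until you have repeated the pulldown without MG-132. Neither ranking can rescue a protein that your treatment kept off the bait. Proteasome inhibitors can reduce a real partner's binding even as the bait and a familiar partner look better, so PCNA cannot vouch for your four absentees.

Start with a drug-free time course after UV, sampling within minutes because CDT1 disappears quickly. Blot the precipitates for CDT1 and partners, and pick a time when binding has begun and some bait remains. Use extra plates to make up the yield.

Next, run mock and UV treatments, each with and without MG-132, side by side with an IgG control. If you can pay for only two conditions, leave the drug out of both. Subtract background from each partner signal and divide by recovered CDT1.

Then rank reproducible hits by their UV-induced change in that ratio, keeping those that appear under either drug condition. The evidence for this artefact is slim and concerns a different bait, so your four may still be negative. The parallel test will tell you.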